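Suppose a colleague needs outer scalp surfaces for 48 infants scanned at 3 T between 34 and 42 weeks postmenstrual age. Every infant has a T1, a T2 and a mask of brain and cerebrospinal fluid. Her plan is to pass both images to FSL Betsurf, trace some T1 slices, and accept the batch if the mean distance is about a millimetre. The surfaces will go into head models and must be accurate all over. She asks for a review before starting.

The main change I would make is to extract the scalp by automatic thresholding of T1. On neonatal scans like these, giving Betsurf T2 as well can more than double the 95th-percentile error against T1 tracings while adding only a fraction of a millimetre to the mean. Her acceptance test could therefore pass badly misplaced patches. Nobody knows why this happens. Weak scalp contrast on T2 may mislead the fit, or T1 tracings may favour T1-only methods.

Removing T2 can help the mean and 95th percentile yet barely alter the worst error. Thresholding can bring that error down to roughly a third, for a marginally higher mean, though it still exceeds disagreement between human raters.

She should proceed as follows.

1. Exclude scans in which the scalp is cropped, or distorted by movement or haematoma.
2. For each candidate T1 threshold, calculate w0 × w1 × (m0 − m1)². Here w0 and w1 are the fractions of voxels below and above it, and m0 and m1 are their mean intensities. Use the threshold with the highest score.
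3. Fill the boundary in the axial, coronal and sagittal planes. The outside of this solid is the scalp surface.
4. Subtract the brain and cerebrospinal fluid mask. The remaining layer merges skull and scalp and has no fontanels, which matters especially for EEG.
5. Compare the outline with a T1-only fit, since uneven intensity or something bright touching the head could upset the threshold.

If she still wants T2, she should confirm alignment and run all three methods on three or four infants spanning her ages. Wherever surfaces differ by over 1 mm, she should trace a few slices on both contrasts. A ranking that follows the traced contrast means possible reference bias or misalignment needs resolving first. Unless T2 helps against both tracings, she should leave it out and use the thresholded surfaces.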